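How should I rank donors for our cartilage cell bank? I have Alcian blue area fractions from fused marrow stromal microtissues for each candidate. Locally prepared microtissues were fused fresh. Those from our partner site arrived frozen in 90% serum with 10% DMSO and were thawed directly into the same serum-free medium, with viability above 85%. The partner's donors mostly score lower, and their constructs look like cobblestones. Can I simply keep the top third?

A fused construct's joints are built from the surfaces of its microtissues, so a thin layer of dead cells can lower its staining while most cells remain alive. Thawing straight into serum-free medium can create that layer, probably because the osmotic pressure from protein collapses. Your cobblestones fit the persistent, glycosaminoglycan-poor seams that follow. Ranking now could reject good donors for how their vials were washed.

Repeat with spare vials, thawed at 37 °C. Clear the DMSO by washing each 1 mL in 10 mL of warm medium containing 90% serum. Next, lower the protein through warm 50% and 10% serum, for five minutes apiece, and wash into your serum-free medium.

This rests on sparse evidence, so first compare both washes against unfrozen microtissues from one local donor. Look for dead rims with confocal live/dead staining and for seams at day fourteen.

Stromal constructs can stay a little paler even after gentle washing. For the final ranking, freeze and wash everyone's microtissues identically, match their age and fuse at 2% oxygen.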